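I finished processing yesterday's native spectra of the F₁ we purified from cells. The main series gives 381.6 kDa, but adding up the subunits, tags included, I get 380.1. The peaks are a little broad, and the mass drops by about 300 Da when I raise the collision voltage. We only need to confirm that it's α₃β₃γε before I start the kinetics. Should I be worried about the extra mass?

No, that's a good match for α₃β₃γε. An extra 1.5 kDa is only 0.4%, which is normal for a native complex this size. The broad peaks and the drop with collision voltage both point to retained salt and solvent. F₁ from cells also often carries tightly bound nucleotides, at roughly 0.5 kDa each with magnesium. Even ε, the smallest subunit, is around 15 kDa in bacteria, so a missing or extra subunit would shift the mass far more.

Report the measured and calculated masses together, using the best desolvated spectrum in which the complex is still intact, and go ahead with the kinetics. If you see an initial lag there, bound MgADP is the likely reason, so take rates from the later, linear part.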